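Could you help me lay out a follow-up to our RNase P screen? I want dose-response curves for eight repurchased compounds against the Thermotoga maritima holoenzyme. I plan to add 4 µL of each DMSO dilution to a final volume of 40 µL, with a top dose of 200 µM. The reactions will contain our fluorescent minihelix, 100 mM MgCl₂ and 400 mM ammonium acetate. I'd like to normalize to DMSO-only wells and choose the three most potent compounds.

Your design works as written. The figure to consider in an RNase P follow-up is the final DMSO, which here is 10%. That becomes a problem when this enzyme moves to a two-strand pre-tRNA mimic in lower Mg²⁺ and salt, where bench experience sets the ceiling at roughly 2% and normalizing to vehicle hides the lost activity. You are using the minihelix in the high-salt buffer, where activity is intact up to 30% DMSO. Your DMSO-only wells are therefore a sound reference.

1. Prepare each compound at 2 mM in DMSO. The tenfold dilution into the reaction gives your 200 µM top dose.
2. Make a ten-point, threefold dilution series in neat DMSO, so that every dose carries the same amount of solvent.
3. Dispense 4 µL of each dilution in triplicate. On each plate, include DMSO-only wells with enzyme for full activity and without enzyme for background.
4. Add holoenzyme in your usual buffer and give all wells the same preincubation. Look for precipitate at the highest doses, since undissolved compound makes the nominal concentration misleading.
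5. Start the reactions with minihelix, bringing the volume to 40 µL, and record fluorescence at your screening temperature. Fit the early, linear part of each trace.
6. Convert slopes to rates using uncleaved and fully cleaved minihelix in 10% DMSO. Read those standards with the top dose of each compound too, to catch compounds that fluoresce or quench.
7. Calculate percent activity as 100 × (compound rate − background rate)/(DMSO-only rate − background rate).
8. Fit activity against log concentration to obtain each IC50 and its confidence interval. Report a soluble compound that never reaches half inhibition as having an IC50 above 200 µM.

Keep 10% DMSO throughout, and take forward the three compounds with the lowest well-defined IC50 values.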